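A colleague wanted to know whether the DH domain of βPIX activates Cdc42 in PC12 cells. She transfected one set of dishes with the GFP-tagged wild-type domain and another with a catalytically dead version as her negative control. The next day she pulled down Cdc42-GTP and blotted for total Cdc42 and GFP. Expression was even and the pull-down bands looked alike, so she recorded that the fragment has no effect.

Matching bands can arise when both constructs raise Cdc42-GTP. Active non-muscle myosin II inhibits Dbl-family GEFs by binding their DH domains. A dead fragment can still occupy myosin, apparently freeing the cell's own GEFs, so using it as the baseline hides any effect the two fragments share.

She should repeat the experiment with GFP alone, keeping growth factor exposure and harvest times equal. For each sample, she should divide pulled-down Cdc42 by total Cdc42, then divide by the same ratio for GFP. If both fragments sit near one, her conclusion stands. If both rise similarly at matched expression, a noncatalytic mechanism is likely.

To test displacement, she can immunoprecipitate endogenous βPIX with an antibody that binds outside the DH domain and look for less myosin IIB per unit of βPIX. Active Cdc42 can itself break this complex, so she should also see whether the loss persists with dominant negative PAK1. Findings differ between laboratories, and she needs these checks in her own cells before rewriting the entry.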